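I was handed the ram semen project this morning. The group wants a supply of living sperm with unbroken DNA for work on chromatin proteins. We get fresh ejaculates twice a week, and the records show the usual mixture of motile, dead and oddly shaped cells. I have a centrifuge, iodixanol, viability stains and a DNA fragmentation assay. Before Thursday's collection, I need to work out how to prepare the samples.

Dead and DNA-fragmented sperm can be denser than intact ones and still float on a heavy cushion. In stallions, both float on 40% iodixanol, and they part at about 30% (1.163 g/ml). If I simply keep whatever floats, I could be keeping both.

The horse figures are thinly supported and may not suit rams, so I must find my own. I'll spin semen over single layers from 20% to 60% and take the lowest concentration at which passage levels off. That gives me only the cushion. The more important job is testing lighter layers to find one that holds up intact sperm while passing damaged ones, and another that intact sperm just sink through.

Then I'll load semen at the separating density, between cushion and light layer, on the equine pattern of 40%, 30% and 20%. I'll start with 1,000 × g for 20 minutes and take the interface under the light layer. I'll trust it once I've compared fragmentation, viability, motility and morphology across all bands and the input, and counted my losses.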